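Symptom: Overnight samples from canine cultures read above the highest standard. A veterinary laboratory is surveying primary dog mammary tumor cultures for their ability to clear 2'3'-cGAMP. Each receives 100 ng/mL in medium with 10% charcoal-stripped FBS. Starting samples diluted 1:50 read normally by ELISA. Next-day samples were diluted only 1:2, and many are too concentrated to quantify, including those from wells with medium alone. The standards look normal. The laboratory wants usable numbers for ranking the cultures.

Likely cause: The cGAMP is still there. A 1:2 dilution presumes that serum will consume most of it, as the ENPP1 in ordinary FBS does. Charcoal-stripped FBS can lack that activity, even though the treatment is intended to take out small lipophilic compounds. Unless a culture provides active ENPP1, its next-day concentration should be near the starting one, making these samples about 25-fold underdiluted.

Remedy: Reassay saved supernatants at 1:50, keeping any 1:2 results that were within range. If none were saved, repeat the experiment as follows.

1. Rinse off the growth medium thoroughly and replace it with medium containing 10% stripped serum. Do not add a protective ENPP1 inhibitor throughout, because it would hide the activity being surveyed.
2. Set up medium-only wells and a positive control of cells known to express ENPP1.
3. Give a parallel set of wells an ENPP1 inhibitor 30 minutes before dosing.
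4. Add cGAMP to 100 ng/mL, sample at once, and sample again about 20 hours later.
5. Divide the anticipated concentration by the curve's midpoint to obtain the dilution. For a 2 ng/mL midpoint, use 1:50 throughout, adding 1:10 and 1:2 for the tumor cultures and positive control.
6. Work out recovery, R, as final over starting concentration. Rank cultures by 1 − R(culture)/R(medium only).

Checks: Medium-only recovery should approach 100%. If it does not, suspect the serum lot. The lack of activity has been described for just one commercial product and may not follow from every stripping process, so repeat this control with each purchase.

Where loss occurs only with cells, exclude carryover of ordinary serum and confirm that the inhibitor restores recovery. Primary cultures may contain macrophages, which can express ENPP1, so clearance does not necessarily come from the cancer cells. If the survey extends to the dogs' blood, draw it directly into an ENPP1 inhibitor.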